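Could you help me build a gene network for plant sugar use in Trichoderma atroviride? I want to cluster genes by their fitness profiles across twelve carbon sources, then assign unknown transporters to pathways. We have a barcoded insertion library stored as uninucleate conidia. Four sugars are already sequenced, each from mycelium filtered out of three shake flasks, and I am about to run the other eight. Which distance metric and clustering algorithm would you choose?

First plot replicate gene scores against each other. Flask mycelium can give correlations near 0.1, and any algorithm would then mostly cluster noise. Chance differences between germlings may dominate the biomass, although that explanation is unproven. Collecting new conidia from agar should bring you nearer 0.6.

Plan the whole panel on plates. Revive the pool on supplemented rich agar and divide fresh conidia among a starting reference, minimal agar with 1% of each sugar, and matched glucose agar. After about 84 hours at 28 °C, harvest and mix each replicate's new conidia and sequence their barcodes.

Average log2(final relative abundance / reference relative abundance) within genes. Compare every profile with glucose so that general sporulation defects do not masquerade as a shared pathway. Select genes with fitness below −1.5 and fitness divided by standard error below −3 against both reference and glucose on at least one sugar. Hierarchical clustering with correlation distance is then reasonable.

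The supporting evidence is narrow, so pilot two sugars for replicate agreement and loss of known pathway mutants. Check that all twelve permit sporulation.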